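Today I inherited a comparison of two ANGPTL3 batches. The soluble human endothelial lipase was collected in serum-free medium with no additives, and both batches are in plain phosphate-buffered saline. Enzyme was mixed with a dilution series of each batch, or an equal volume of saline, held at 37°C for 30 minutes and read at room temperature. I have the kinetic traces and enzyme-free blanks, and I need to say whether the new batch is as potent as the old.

Before dividing by the saline wells, I want to know that their enzyme had the same background decay as the rest. That can fail when some samples contain heparin, whether added deliberately or carried over from harvesting. At 1 U/ml and 37°C, it can speed the loss of soluble endothelial lipase while blocking ANGPTL3, and such samples need a baseline of their own.

This enzyme was collected without additives, though, and the inhibitor brings only saline. No heparin entered any well. The existing control is therefore the right one, and I have no reason to add conditions or correct anything.

I'll fit the linear part of each trace, subtract the blank slope and calculate inhibition as 1 − (ANGPTL3 slope / saline slope). The enzyme will have lost a good deal of activity just from being warm, but the saline wells spent the same half hour there, so the ratio accounts for it. Then I'll plot inhibition against concentration and compare the concentrations giving half-maximal inhibition, with their uncertainties.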